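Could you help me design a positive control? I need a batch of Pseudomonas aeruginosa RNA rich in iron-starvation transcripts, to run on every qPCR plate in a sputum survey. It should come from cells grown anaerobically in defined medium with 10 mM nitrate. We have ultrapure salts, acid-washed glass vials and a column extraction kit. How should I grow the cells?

Stray iron is the usual concern, but your salts and glassware largely take care of it. I would think more about asking cells to manufacture something while depriving them of what runs their metabolism. Past a certain point, a stress can disable the very response it should provoke.

Your cells will depend on iron-rich enzymes to respire nitrate, and with no iron added they probably cannot afford to make the transcripts you want. You could end up with a stunted, iron-poor culture whose RNA has nearly baseline PrrF and pvdS. Against that standard, modest expression in sputum would look like severe starvation.

So don't accept poor growth or low iron content as evidence of induction. Try iron-replete medium plus calprotectin, an Fe(II)-binding protein that can induce both transcripts strongly while allowing growth. Inoculate a replete preculture at OD600 0.05 into medium containing 5 µM Fe(II) and 1 mM calcium. Add 10 µM calprotectin, give a second culture equal buffer, and harvest after about eight hours at 37°C. Not every lab sees the same effect, so before aliquoting, verify that viable counts rose and that PrrF, feoB and phuR stand well above the buffer control.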